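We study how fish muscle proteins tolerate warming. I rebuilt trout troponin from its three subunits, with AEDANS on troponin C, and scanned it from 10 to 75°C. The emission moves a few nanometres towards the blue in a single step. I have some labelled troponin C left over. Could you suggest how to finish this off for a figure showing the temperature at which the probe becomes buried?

Record the spectrum of your leftover troponin C beside that of the unheated complex, at the same free calcium concentration. A detached subunit gives the dye its own surroundings, which can be less polar, so a blue shift need not mean burial in denatured protein. Myosin light chains can behave this way, but troponin needs its own test. Next, warm the lone subunit identically. If it is bluer from the outset and shows no step, label your transition as probable release. If free and assembled spectra coincide, dissociation by itself cannot be the explanation.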